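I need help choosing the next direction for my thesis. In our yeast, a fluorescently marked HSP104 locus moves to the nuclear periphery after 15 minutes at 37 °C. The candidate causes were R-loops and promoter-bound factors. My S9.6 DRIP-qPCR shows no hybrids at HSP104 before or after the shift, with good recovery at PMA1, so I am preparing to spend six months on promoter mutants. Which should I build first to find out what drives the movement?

Hold off on the mutants, because you have not excluded R-loops. DRIP requires hybrids to last through DNA purification and digestion, and those at abruptly activated genes may not. Recovery at PMA1 shows only that its own hybrids lasted. Base your decision on R-ChIP, which traps tagged RNase H1 on chromatin inside cells.

1. Introduce tet-off FLAG-tagged yeast RNase H1 or empty vector. Keep both strains in 5 µg/mL doxycycline until 16 hours before harvest.
2. Grow at 25 °C to OD600 0.5. Reserve unshifted portions, mix the rest with one volume of 49 °C medium, and hold at 37 °C for 15 minutes.
3. Fix before centrifuging, which matters most. Give 20 OD units 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for 10 minutes at culture temperature. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL of 50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate and protease inhibitors. Sonicate, spin at 2,500 × g for five minutes and reserve 2% as input.
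5. Bind to 25 µL anti-FLAG agarose overnight at 4 °C. Wash twice each in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
6. Elute in TE with 1% SDS at 65 °C for 10 minutes. Add proteinase K and 250 mM NaCl, incubate for one hour at 42 °C and 30 minutes at 65 °C, and purify.
7. Run qPCR and estimate percent input as 2 × 2^(Ct_input − Ct_IP). Do not normalize to PMA1, which heat can repress.

Keep R-loops as a candidate if HSP104 signal rises with heat and exceeds both intergenic and heated empty-vector signals. Because occupancy is indirect and this method's advantage has narrow support, follow up at the microscope. Hybrid-driven movement should strengthen in a THO mutant and weaken with RNase H1 overexpression.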